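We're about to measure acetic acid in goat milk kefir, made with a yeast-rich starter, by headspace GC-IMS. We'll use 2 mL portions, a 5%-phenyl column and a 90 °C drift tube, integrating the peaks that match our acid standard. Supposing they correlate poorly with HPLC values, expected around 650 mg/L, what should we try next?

Start with the fact that your peaks get their name from position alone. When different substances share a position, you can measure the wrong one precisely, and recalibration won't help.

Here, ethyl acetate can mimic two acid peaks and diacetyl a third, while the acid can stay invisible even at 700 mg/L. Aromatic batches would then read too high, and you'd overlook both aroma compounds.

Labs differ on this, so test your instrument with separate standards of all three, plus ethanol. Next, run a low-yeast cultured milk with at least as much acid by HPLC. If the peaks are missing there, tentatively relabel those that match your aroma standards, and report the acid from HPLC. If diacetyl overlaps the acid, try a polar column or, hardware permitting, a drift tube near 120 °C.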